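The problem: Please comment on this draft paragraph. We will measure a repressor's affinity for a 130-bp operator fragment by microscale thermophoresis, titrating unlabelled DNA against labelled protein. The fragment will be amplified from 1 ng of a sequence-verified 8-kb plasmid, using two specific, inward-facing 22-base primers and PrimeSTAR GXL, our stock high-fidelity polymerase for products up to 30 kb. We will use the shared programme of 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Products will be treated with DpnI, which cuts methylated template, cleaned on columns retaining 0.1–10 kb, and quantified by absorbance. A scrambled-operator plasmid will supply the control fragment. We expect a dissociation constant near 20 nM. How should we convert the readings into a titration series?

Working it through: The arithmetic looks easy. A 130-bp duplex weighs about 80 kDa, so an absorbance of 1, or 50 ng/µL, means roughly 620 nM. But that assumes the absorbing material is 130 bp long. What else could give me the same reading?

Leftover plasmid cannot contribute much, since only 1 ng goes in. Primers and nucleotides should mostly pass through the column. Mispriming seems a modest concern with specific primers and a verified template.

The extension time bothers me more. Two minutes is enormously longer than 130 bp needs, and this enzyme is built for long products. On a circular template, it can run past the opposite primer site and potentially around the plasmid. Simple run-on copies accumulate only linearly, giving tens of nanograms at most. However, copies that complete the circle can carry both primer sites at each end, and overlapping products can prime one another, so longer species could multiply. Short products normally win that competition, but I know that overlong extension with this kind of enzyme can also produce high-molecular-weight smears. I would call this a real risk, without being sure it will happen.

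Would anything here reveal it? DpnI spares newly made, unmethylated DNA, the column retains an 8-kb product, and absorbance is blind to length. If half the mass were mostly vector sequence, I would have about half the operator I calculated, and a true 10 nM affinity could read as the expected 20 nM. The curve could still look excellent, and the scrambled control could still bind weakly. Neither would expose the mistake.

So I would not convert the readings from this protocol as written. I would cut the extension to about 10 seconds and run both purified fragments on a gel that shows 100 bp through 10 kb, accepting only a single 130-bp band. Then I can use 12.5 nM per ng/µL and make sixteen twofold dilutions from a final concentration of about 2 µM, fitting them with the quadratic binding equation.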